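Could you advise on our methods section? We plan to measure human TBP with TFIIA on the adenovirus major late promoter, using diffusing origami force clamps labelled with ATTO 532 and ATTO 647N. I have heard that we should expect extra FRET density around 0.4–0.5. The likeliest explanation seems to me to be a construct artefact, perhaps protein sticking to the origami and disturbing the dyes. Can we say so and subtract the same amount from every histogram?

You should expect the density, but you cannot state that cause. It appears when protein and these clamps are combined, and neither bare clamps nor free duplexes with protein show it. That establishes a dependence on the construct. An artefact is plausible, but a real, partly bent complex favoured on origami remains possible, and your sticking mechanism is unproven.

Equal subtraction doesn't follow either, because a feature can be present in every sample and still vary in size.

Measure your own labelled promoter as a free duplex, with and without the proteins. Leave the clamp histograms intact, and model those containing protein with unbent, bent and middle Gaussians. Where the outer peaks are distinct, from mostly unbent to mostly bent samples, refit with the middle area absent, constant and unconstrained. Look for unconstrained areas that agree within replicate error and conclusions that hold throughout.

If the duplex lacks the density and those checks pass, fix the area and write: "An origami-dependent component of undetermined origin was fitted as a fixed-area nuisance term and was not assigned to a bending state."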